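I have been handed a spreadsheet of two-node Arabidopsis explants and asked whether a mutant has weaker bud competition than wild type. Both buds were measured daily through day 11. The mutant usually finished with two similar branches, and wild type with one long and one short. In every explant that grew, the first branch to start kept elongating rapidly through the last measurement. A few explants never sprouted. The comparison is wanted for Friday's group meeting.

Can I take two similar branches at face value? They mislead when a dominant branch stops and the bud it was holding back then catches up. The final lengths look balanced in that case, although one bud suppressed the other for much of the assay.

Here, every leading branch was still growing rapidly on day 11, with no earlier halt. Any second branch therefore made its growth alongside an active competitor. There was no handover, so the ordinary endpoint comparison is appropriate.

I will first set aside explants in which neither bud exceeded about 2.5 mm/day, making sure that this rate divides slow from rapid growth in the spreadsheet. The percentage of active explants gets its own column for each genotype.

For the rest, I will calculate the day 11 relative growth index as the longer branch divided by the sum of both. Equal branches give 0.5, and complete dominance gives 1. I will compare genotypes with each explant as one observation and show the difference with its uncertainty. If the mutant is convincingly lower, I will report weaker competition on Friday.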